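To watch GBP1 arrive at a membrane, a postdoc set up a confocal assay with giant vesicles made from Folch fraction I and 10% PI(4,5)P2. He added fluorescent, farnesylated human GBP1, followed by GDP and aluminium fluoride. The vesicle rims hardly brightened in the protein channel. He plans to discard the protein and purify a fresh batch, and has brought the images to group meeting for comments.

The vesicles are Folch without added cholesterol. On that mixture, healthy GBP1 mostly assembles into free discs and stacks too small for confocal imaging to resolve. Extra charge from PI(4,5)P2 or PS does not recruit it, so dim rims cannot condemn the protein. He should test the same batch on brain polar lipid extract and on Folch containing 25% cholesterol, comparing rim intensity before and after activation. Because findings vary among labs, he should run his original mixture alongside and examine it by negative stain for free polymers.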